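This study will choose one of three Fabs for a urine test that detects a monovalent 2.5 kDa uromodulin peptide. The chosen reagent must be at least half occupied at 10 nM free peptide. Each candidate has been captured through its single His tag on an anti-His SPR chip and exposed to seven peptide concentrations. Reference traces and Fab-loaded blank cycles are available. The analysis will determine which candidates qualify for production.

Occupancy is C/(KD + C), so qualification requires a KD of 10 nM or less.

Inspection: After both subtractions, we will look for downturns and negative tails that increase with concentration, and rule out reference binding. These features suggest that antigen is releasing Fab, which blanks cannot correct. Even slight loss distorts such a light peptide's signal, so a global 1:1 fit could misjudge both rates and reject a good candidate. Only unaffected series will be fitted globally.

Estimation: For affected series, association will be truncated before the decline and fitted to R = Req × (1 − exp(−kobs × t)). Regressing kobs on molar concentration will give ka as the slope. Dissociation, timed from the injection's end, will be fitted separately to R = A × exp(−kd × t) + offset, with negative offsets permitted. KD will be kd/ka. If rates are too fast to resolve, plateaus preceding any decline will be fitted to Req = Rmax × C/(KD + C).

Decision: This procedure has not been independently confirmed, so we will refit with shifted windows and without the highest concentration, reporting every exclusion. Candidates with unstable estimates or curved residuals will be remeasured by biotin capture before selection.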